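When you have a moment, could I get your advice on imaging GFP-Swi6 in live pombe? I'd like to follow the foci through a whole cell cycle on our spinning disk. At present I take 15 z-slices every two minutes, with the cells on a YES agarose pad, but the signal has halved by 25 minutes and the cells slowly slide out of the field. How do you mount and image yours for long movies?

I'd cut the light dose first, since that fading is almost certainly bleaching. The sliding is probably the pad drying.

- Mount cells in a glass-bottom dish coated with soybean lectin (1 mg/mL), rinse off loose cells after ten minutes, and add 2 mL of medium. Alternatively, seal a thicker 2% pad with VALAP.
- Grow and image in filter-sterilized, supplemented EMM, whose lower background lets you reduce laser power.
- Take nine slices at 0.5 µm every five minutes, starting at a third of your current power, with 100 ms exposures and 2×2 binning if needed.
- Equilibrate at 30 °C for 30 minutes, use hardware autofocus, and record for four hours.

Check that cells divide as quickly as those in an unilluminated field. Swi6 foci normally dim during mitosis.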